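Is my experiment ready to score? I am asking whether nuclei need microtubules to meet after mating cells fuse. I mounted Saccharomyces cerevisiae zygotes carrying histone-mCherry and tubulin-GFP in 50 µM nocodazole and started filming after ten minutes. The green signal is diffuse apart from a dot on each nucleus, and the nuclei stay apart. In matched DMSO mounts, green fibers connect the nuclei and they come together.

Go ahead and score the fraction of zygotes whose nuclei meet, comparing drug and DMSO over the same recording time. Your dose is suitable as it stands.

Dose becomes a trap when a yeast recipe is carried over to a filamentous fungus that is filmed soon after mounting. Podospora anserina, for example, retains bundles at 175 µM and requires around 350 µM to lose them at once. Leftover bundles could keep cargo moving, so such work calls for a concentration series against a tubulin reporter.

You are using the budding yeast dose in budding yeast, and your green channel shows that the fibers have gone. The remaining dots are what you would expect at spindle pole bodies. Going higher would only increase the risk of precipitation and toxicity.

Count whole movies so that a pause is not mistaken for arrest, and include the usual washout control if you can. Labs report mixed results on drug sensitivity, so check the green channel in each zygote as you score it.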